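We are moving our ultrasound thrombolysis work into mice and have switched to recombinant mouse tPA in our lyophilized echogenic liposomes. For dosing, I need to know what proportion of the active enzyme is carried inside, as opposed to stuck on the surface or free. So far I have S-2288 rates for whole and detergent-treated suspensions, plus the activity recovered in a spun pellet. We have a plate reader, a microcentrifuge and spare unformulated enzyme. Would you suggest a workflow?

Block the accessible enzyme with excess PAI-1, and measure what stays active. Small substrates can reach tPA within these liposomes, whereas proteins are excluded. Your detergent comparison may thus miss much or all of the enclosed pool, while your pellet overstates it by including surface-bound enzyme.

1. Bring liposomes and a free mouse tPA control to 3–5 µM enzyme in 20 mM HEPES, 130 mM NaCl, pH 7.4.
2. Split each into four tubes of equal final volume for buffer (A), PAI-1 (B), Triton X-100 (C), and Triton plus PAI-1 (D).
3. At room temperature, give 0.5% Triton five minutes, then give a two- to fourfold molar excess of active PAI-1 another five.
4. Dilute 40-fold, then serially, in buffer with 1 mg/mL BSA. Combine 100 µL with 100 µL of 2 mM substrate. Take blank-corrected initial slopes at 405 nm where rate tracks concentration. Avoid plasminogen-coupled assays, which cannot see enclosed enzyme.
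5. Report 100 × B/A as enclosed, with 100 × D/C as background, usually a few percent. Although B can resemble a botched inhibition control, its activity is your result.
6. Verify that free tPA is almost fully inhibited, that D lies well below B, and that B plateaus as PAI-1 rises. On BSA-free SDS-PAGE, lysis before inhibition should move more tPA into the roughly 110 kDa complex.
7. Spin at 14,000 × g for 20 minutes, wash in physiological buffer, and assay every fraction. You may lose about half the activity. Whatever PAI-1 inhibits in the washed pellet is surface-bound.

The support for this is narrow and labs disagree about substrate access, so test it with your enzyme and S-2288. Correct C using Triton's effect on the free control. Should it clearly exceed A, estimate 100 × [1 − (A − B)/C] with the corrected C. Either way, protection establishes shielding without proving that the enzyme sits in the lumen.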